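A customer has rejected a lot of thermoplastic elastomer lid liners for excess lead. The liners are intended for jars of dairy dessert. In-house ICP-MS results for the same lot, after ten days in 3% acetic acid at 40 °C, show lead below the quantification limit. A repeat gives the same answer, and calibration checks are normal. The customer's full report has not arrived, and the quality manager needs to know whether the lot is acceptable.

**Likely cause.** The customer may have used 50% ethanol, the customary dairy simulant, and both laboratories may be correct. Depending on its formulation, an elastomer can shed much more lead or nickel into that liquid, with lead sometimes over a hundred times higher. Repeating the acid test cannot reveal this.

**Remedy.**

1. Ask for the customer's conditions, and set up both 3% acetic acid and 50% ethanol. This is the essential change. Acid is still needed for zinc, aluminium and sometimes lead.
2. Place separate replicate pieces in polypropylene tubes with 2 mL of liquid per cm², counting cut edges. Take blanks of each liquid through every stage, and calculate separate quantification limits.
3. Hold at 40 °C for ten days. A 24-hour test suits only contact of a day or less and can miss lead that emerges later.
4. Blot and weigh pieces at the start and on days one and ten. A large gain that then recedes suggests degradation, but a steady weight does not establish low release.
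5. Spike the recovered liquid with ruthenium and dilute tenfold in 3.5% nitric acid. Remove ethanol by sonicating for 90 minutes at 70 °C, then make up to volume. Run the ICP-MS, using ruthenium to correct dilution errors.
6. Judge every element on the higher of its two results, and repeat any borderline case. Where the jar geometry is known, estimate concentration in use as measured concentration × (area/volume in use) ÷ (area/volume in the test).

**Reporting.** List dairy use as untested until the ethanol results are in. Evidence covers few formulations, so do not borrow a conversion factor or a verdict from a similar polymer. Agreement between ethanol and real dairy foods is also uncertain, so check a failure in the dessert itself before scrapping the lot.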